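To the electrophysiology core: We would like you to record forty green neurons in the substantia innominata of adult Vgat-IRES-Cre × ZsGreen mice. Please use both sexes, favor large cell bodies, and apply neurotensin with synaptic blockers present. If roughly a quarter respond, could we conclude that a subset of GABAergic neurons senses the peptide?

Your interpretation depends on a minority of cells, all identified by a signal that outlasts the expression that triggered it. Signals of this sort make former users of a gene indistinguishable from current ones, so an apparent subset may be another cell type altogether.

In the basal forebrain, your cross can turn most cholinergic neurons green, probably because of early Cre activity. They are also large, so we might preferentially patch them. They could account for every response, even if no GABAergic neuron sensed the peptide.

We recommend virus for this driver, although ChAT-Cre crosses usually do as well as virus when verified by staining. Please send eight-week-old Vgat-IRES-Cre mice without the reporter. We would inject about 30 nl of Cre-dependent mCherry AAV and record after four weeks. Since findings differ across labs, please also check the labeling by Vgat in situ hybridization, and stain our biocytin-filled responders for ChAT before calling them GABAergic.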